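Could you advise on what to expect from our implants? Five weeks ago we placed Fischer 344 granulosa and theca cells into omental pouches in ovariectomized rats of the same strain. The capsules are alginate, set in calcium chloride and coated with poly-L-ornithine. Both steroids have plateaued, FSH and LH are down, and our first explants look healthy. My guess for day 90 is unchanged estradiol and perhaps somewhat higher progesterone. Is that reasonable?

The calcium chloride bath is what catches my eye, since you have yet to reach day 40-60. From then on, coated omental capsules gelled this way can lose part of their estradiol output while progesterone stays flat. Suppressed gonadotropins, sound capsules, good viability and scant fibrosis would not exclude this.

Treat that forecast as something to verify. Results vary among laboratories without a known cause, and uncoated calcium beads injected subcutaneously can sustain estradiol for twelve weeks.

Assay all four hormones weekly through day 90, with ovary-intact and empty-capsule controls, and fit each rat's estradiol slope after day 40. Stain your early and final explants with von Kossa.

An isolated estradiol fall points first to the gel, perhaps through calcification, rather than to luteinization. The reason is that replacing calcium with strontium can avert both the fall and visible deposits, though support is slim and the mechanism unproven. For your next cohort, pilot strontium chloride concentrations for integrity, viability and secretion, then run both crosslinkers together. If both decline or progesterone climbs, investigate cell loss, oxygen supply and luteinization.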